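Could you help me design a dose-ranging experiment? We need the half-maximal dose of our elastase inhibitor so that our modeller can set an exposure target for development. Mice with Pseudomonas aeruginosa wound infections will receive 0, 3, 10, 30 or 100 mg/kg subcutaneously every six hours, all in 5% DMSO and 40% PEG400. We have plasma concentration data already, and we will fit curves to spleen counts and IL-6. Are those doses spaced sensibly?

A curve fitted straight from this design could understate the maximum benefit and give your modeller an unreliable target. Your zero dose may itself be a treatment. PEG400 at that strength stops P. aeruginosa growing in culture, and the mixture can reduce organ counts and inflammation even when injected far from the wound. Subtracting the vehicle group cannot restore the lost response range.

Settle on an inactive vehicle before spacing the doses.

1. Try 10–20% w/v hydroxypropyl-β-cyclodextrin in sterile water. At 10 mL/kg, your top dose needs 10 mg/mL. If that will not dissolve, try a hydroxypropylmethylcellulose suspension, never intravenously.
2. Confirm that neither the excipients nor the complete vehicle slow your strain in nutrient-matched medium.
3. Compare vehicle with equal-volume saline in infected mice on your schedule. Proceed only if counts and IL-6 shift little relative to the expected drug effect.
4. Remeasure plasma exposure in the new formulation, then run the series with both controls.

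Evidence in animals is thin, and sparser dosing may interfere less, so let that comparison decide.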